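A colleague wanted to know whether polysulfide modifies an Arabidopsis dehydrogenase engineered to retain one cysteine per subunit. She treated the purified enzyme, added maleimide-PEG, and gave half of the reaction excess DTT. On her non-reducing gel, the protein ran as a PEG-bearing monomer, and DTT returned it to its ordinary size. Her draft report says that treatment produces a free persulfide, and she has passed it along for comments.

The gel supports sulfur incorporation, but the claim goes further. Polysulfide can join subunits through a sulfur bridge that breaks during labeling, so even a completely crosslinked enzyme could give these two lanes.

She should repeat the treatment, withhold maleimide-PEG and DTT from one aliquot, and run it alongside the others, unboiled and non-reducing. Dimer intensity divided by dimer plus monomer intensity in that lane estimates crosslinking. A monomer there supports a persulfide or longer chain. A dimer that vanishes with labeling suggests a cleaved bridge, although its structure remains an inference.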